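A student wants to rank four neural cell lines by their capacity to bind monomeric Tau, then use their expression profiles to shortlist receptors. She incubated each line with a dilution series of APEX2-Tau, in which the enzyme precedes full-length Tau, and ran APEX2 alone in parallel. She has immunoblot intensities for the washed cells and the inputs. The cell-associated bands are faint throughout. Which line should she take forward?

Retained signal is approximately background plus Tau-dependent binding. Free enzyme estimates background, so net binding = fusion signal − free enzyme signal. That remainder requires both cellular sites and an accessible ligand, so zero cannot establish that sites are absent. N-terminal APEX2 can abolish Tau binding despite intact heparin-binding repeats, probably by masking a nearby region. Her ranking could therefore reflect noise. She should make the C-terminal fusion, titrate both orientations and free enzyme at matched molarity around 200 nM, and rank lines only with a fusion whose net binding rises with dose.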